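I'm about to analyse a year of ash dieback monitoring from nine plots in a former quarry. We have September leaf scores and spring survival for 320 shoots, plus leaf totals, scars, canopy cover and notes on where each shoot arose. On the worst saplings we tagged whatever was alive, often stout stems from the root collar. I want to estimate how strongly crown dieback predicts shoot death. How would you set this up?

The usual approach is to regress death on crown condition using every shoot, but that confuses tree health with shoot type. Very vigorous collar sprouts can show far less necrosis and mortality than ordinary shoots, despite their abundant leaves and susceptible hosts. Since yours sit on the worst saplings, they could weaken or even reverse the relationship.

Start by moving shoots with more than 20 leaves into a separate analysis. That threshold is tentative and the mechanism unknown, so chart necrosis and death by leaf total and origin within plots. Also mark shoots killed by girdling beneath the annual growth as missing.

For ordinary shoots, fit linked binomial logit models with tree and plot random effects. Explain necrosis by crown status and cover, then death by those terms plus necrosis probability and defoliation. Expect around four times the odds of death on trees with dieback, but don't apply that to sprouts.

Finally, rerun with all shoots to show the sensitivity. If all n sprouts survived, their mortality could still reach about 3/n at 95% confidence, or higher if they are clustered.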